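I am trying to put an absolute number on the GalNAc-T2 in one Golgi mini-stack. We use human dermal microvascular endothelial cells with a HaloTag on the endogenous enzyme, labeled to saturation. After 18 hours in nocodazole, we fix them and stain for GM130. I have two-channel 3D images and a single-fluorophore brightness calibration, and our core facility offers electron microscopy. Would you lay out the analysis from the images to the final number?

What matters most is how many stacks each object contains. Nocodazole can leave about half of endothelial Golgi objects as apparently stable dimers. With a dimer fraction f, the mean per object is too high by a factor of 1 + f, or about 1.5. Dimers are only about 1.2 μm long, so loose size filters let them through.

1. Segment on GM130, so that enzyme abundance does not determine which objects you find. Keep touching pairs in one mask.
2. Record each object's long axis, L, and its integrated Halo intensity after background subtraction. Examine bent shapes by eye, as partners often join at an angle.
3. Ask the core to measure single-stack length, l, in identically treated cells. Use 0.6 μm meanwhile. Deconvolve your images or calibrate with objects of known size, because blur changes apparent length.
4. Give every object n = max(1, round(L/l)) stacks. Values above two should be uncommon, so review them for crowding or incomplete dispersal.
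5. Convert intensity to molecules. For each cell, compute **molecules per mini-stack = Σ molecules / Σ n**, with identical objects in both sums.
6. Compare this with the estimate from n = 1 objects alone. Dimers should be roughly twice as bright. If they are not, suspect misclassification or different composition, and present the classes separately.
7. Search for short objects with double intensity, which could be pairs viewed end-on.
8. Repeat with different plausible values of l and the segmentation threshold.
9. Have the core confirm pairing in a subset, since one large stack can be as long as two small ones.
10. Report the result, its range from step 8, and your observed dimer fraction.

Please do not simply divide by 1.5. That factor assumes equal content per stack and rests on light-microscopy sizes from one cell type and regimen, and other groups' results are mixed. Your 18-hour treatment may give a different fraction, but you cannot assume it eliminates pairs.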